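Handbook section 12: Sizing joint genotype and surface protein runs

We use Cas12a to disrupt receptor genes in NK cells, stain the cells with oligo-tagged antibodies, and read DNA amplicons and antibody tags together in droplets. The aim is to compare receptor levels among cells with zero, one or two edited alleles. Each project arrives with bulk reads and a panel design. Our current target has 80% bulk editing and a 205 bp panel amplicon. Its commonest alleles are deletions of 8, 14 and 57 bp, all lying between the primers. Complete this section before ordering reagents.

The 57 bp deletion leaves a product of only 148 bp, well below the usual panel range of about 190–295 bp. Droplet assays can substantially undercount such alleles although both primers can still bind. Do not count on shorter products being favored.

1. Split the bulk edits by size. Record the edited fraction E and the share L of edited reads with deletions over 40 bp, because the total hides how much editing is at risk.

2. Subtract each common deletion from the amplicon length. Flag products under roughly 170 bp, since weak recovery can leave them short of the usual ten reads and 20% allele fraction.

3. Budget on the small indels alone. This step matters most. If missed alleles are scored as unedited, expect E × (1 − L), which is 52% for E = 0.80 and L = 0.35. If they are excluded, expect E × (1 − L) / (1 − E × L), or 72%. Use the lower figure, which describes detection rather than true editing.

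4. Pilot bulk and droplet assays on one harvest. Compare allele rates and indel-length histograms for each target, because a shortage of long deletions alone suggests bias. Examine junction reads, depth per cell and uncalled cells to distinguish lost products from failed calls.

5. If possible, include a longer amplicon whose reads still cover the cut. It may help, but it is an unproven remedy.

6. Divide the biallelic cells required by the pilot's biallelic fraction and genotyping rate to get the number to recover. Interpret the protein comparison cautiously, because a receptor-negative cell called unedited may carry missed deletions.

7. Drop the discount if long deletions are rare or the pilot recovers them. The cutoffs rest on thin evidence and bulk PCR has its own biases, so your pilot takes precedence.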